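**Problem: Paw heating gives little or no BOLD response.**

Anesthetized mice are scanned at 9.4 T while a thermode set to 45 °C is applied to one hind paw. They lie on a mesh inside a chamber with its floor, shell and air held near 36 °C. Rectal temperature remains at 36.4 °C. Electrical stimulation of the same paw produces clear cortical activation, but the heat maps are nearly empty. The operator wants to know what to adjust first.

**Assessment.** Body warming can confound pain imaging when a heated floor has to replace a mouse's heat deficit through a small patch of skin. That interface can reach 44–47 °C despite a normal rectal reading, and might dampen responses elsewhere. These mice, however, lie on mesh with all their surroundings near core temperature. Nothing in that arrangement can drive the belly into the noxious range. Keep the warming as it is and troubleshoot the stimulus in the ordinary way.

**Remedy.**

1. Measure what reaches the paw. Place a thin fiber-optic probe, calibrated in the magnet, between thermode and skin. The skin can be a couple of degrees below the setting, so a nominal 45 °C may barely clear the 40–42 °C at which heat nociceptors begin firing.
2. Inspect the attachment. The thermode should lie flat under light, repeatable pressure, and its cable should not pull it away as the animal enters the bore.
3. Examine the time course. A slow ramp may leave very little of each block at the intended temperature.
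4. Correct the contact, then adjust the setting or duration until the measured stimulus matches the approved protocol. Leave recovery time between blocks and inspect the paw afterward.
5. Verify the triggers and build the regressor from the measured temperature trace. Heat arrives more slowly than an electrical pulse, so copied timing can miss a real response.
6. Repeat the heat run at a stable anesthetic depth, with an electrical run as a positive control.

**Interpretation.** If activation appears, adopt the corrected delivery and timing. If both stimuli now fail, check anesthesia, ventilation and image quality. If only heat fails despite verified delivery, review whether there are enough trials and whether the anesthetic regimen suits thermal nociception. Describe the chamber in the methods and analyze the maps as usual.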